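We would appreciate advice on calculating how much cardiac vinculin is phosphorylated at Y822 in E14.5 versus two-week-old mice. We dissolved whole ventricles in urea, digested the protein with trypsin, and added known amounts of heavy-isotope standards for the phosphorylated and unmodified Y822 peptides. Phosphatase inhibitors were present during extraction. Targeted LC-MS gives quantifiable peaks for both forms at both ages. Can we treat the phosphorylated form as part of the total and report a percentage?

Yes, the standard occupancy calculation suits these data. Treating phospho-signal as part of the total goes wrong when the total reagent cannot see the modified protein. This occurs in fixed developing mouse heart, where the monoclonals V9131 and V4505 leave cytoplasmic pY822 puncta unlabeled. You measured peptides from a whole-tissue digest, with no antibody selecting which vinculin was counted, so that concern does not apply.

First, check that each native peptide coelutes with its heavy standard, has matching fragment-ion proportions, and falls within the calibrated range.

Next, calculate the amount of each form by multiplying its light-to-heavy peak area ratio by the amount of standard added. Using separate standards corrects for the two peptides ionizing differently.

Then calculate percent occupancy as 100 × P / (P + U), where P is the phosphorylated amount and U is the unmodified amount. Make the routine check for missed cleavages, since unequal digestion could bias either value.

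Finally, compare ages using one value per biological sample. Describe the result as an average over all ventricular cell types.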